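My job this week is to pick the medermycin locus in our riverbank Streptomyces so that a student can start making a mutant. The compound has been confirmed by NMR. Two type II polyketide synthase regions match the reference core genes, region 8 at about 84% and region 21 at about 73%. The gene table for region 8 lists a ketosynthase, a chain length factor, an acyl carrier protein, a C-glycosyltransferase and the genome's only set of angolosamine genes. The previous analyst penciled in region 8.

I would not choose on those percentages alone. At moderate identity, core genes say more about descent than about the finished molecule. The ranking becomes suspect when the genes for a distinctive decoration sit in a lower-scoring cluster with its own minimal synthase. I would then start from the idea that the lower scorer makes everything.

Medermycin's distinctive decoration is its C-linked amino sugar, angolosamine, and the table already places those genes and the transferase in region 8. The minimal synthase is complete there too. Gene content and similarity agree, so I am keeping region 8, and I see no missing function for region 21 to supply.

I will have the student make an in-frame ketosynthase deletion and prepare a complementing copy. We will compare parent, mutant and complemented strain by LC-MS in our production medium. The location of sugar genes has not been an equally good guide in every lab, so loss and recovery of medermycin will be our own check. The primers can be ordered today.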